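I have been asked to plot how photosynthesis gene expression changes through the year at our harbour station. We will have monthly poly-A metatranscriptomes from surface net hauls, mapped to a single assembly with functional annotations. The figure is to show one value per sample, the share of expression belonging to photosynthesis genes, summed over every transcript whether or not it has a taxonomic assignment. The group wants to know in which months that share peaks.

My first thought is whether I need two taxonomic references. In coastal plankton metatranscriptomes, the database used for species binning changes the predicted trophic mode of some dinoflagellates. The same reads can give a summer switch to heterotrophy with an extended PhyloDB and none with EukProt. If I were classifying species, I would bin against both and check the calls against pathway expression. Even a photosynthesis total for dinoflagellates alone would depend on which transcripts the reference assigned to them.

But my sum takes in every transcript, assigned or not. Another binning database could move a transcript from one species to another, or leave it nameless, and it would still contribute the same amount to the numerator and denominator. Binning twice would give me the same curve twice.

So I will fix one list of photosynthesis annotations, add up the transcripts per million for matching transcripts in each sample, and divide by one million. I will plot that by month as relative community expression and read off the peak, with no second binning run.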